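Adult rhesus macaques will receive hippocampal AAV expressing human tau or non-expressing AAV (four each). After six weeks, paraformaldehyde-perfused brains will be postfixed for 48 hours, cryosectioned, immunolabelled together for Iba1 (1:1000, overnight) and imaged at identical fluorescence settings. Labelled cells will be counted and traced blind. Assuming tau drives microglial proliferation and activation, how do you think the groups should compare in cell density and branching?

Your signal starts as Iba1 protein, which is present in resting as well as activated microglia, so staining alone cannot establish activation. That would matter if brightness were your endpoint, but you are counting cells and tracing their shapes. Labelling the resting cells is what gives you a valid baseline. Brighter cells in the tau group could be slightly easier to detect, but ordinary microglia generally stain well enough that this should be small beside real proliferation.

From tissue to tracing, some fine processes will be lost through fixation, incomplete antibody penetration and cutting at the section faces. Forty-eight hours of postfixation is generally compatible with Iba1, and both groups share the processing. Dimmer, longer processes in controls are the likeliest to be missed, which would tend to shrink the expected branching difference.

At the counting step, Iba1 also includes macrophages recruited from blood. These should be concentrated around vessels and needle tracks, and your control vector matches the injection injury, so they are unlikely to dominate counts in parenchyma away from the tracks.

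On your assumption, the tau group should have a higher density of Iba1-positive cells and less branching per cell, with shorter, thicker processes, fewer endpoints and larger cell bodies. Controls should retain more finely ramified, evenly spaced cells. The contrast should be strongest where tau is expressed, although some cells may look bushy or rod-shaped at six weeks.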